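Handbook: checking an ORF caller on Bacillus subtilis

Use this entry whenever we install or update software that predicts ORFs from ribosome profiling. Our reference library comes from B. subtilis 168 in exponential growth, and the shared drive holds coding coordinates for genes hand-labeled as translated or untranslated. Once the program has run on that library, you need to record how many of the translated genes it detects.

1. Require 70% overlap in both directions, because the matching rule can dominate the score. Callers such as Ribo-TISH often return short internal fragments of bacterial genes. In-frame fragments retain the gene's stop, so both stop matching and simple overlap reward them. Run:

   `bedtools intersect -u -s -f 0.7 -r -a translated.bed -b calls.bed | wc -l`

   Divide by the translated gene total to obtain sensitivity.

2. Rerun at `-f 0.01` and `-f 0.9`, and record all three scores. Our 70% standard is only a convention, and the spread reveals length errors.

3. If scores fall sharply, browse genes that pass only at 1%, because either fragments or overlapping neighbors could explain them.

4. Add a shared-stop requirement when frame matters, since overlap ignores frame.

5. Score the untranslated genes identically. The fraction unmatched is specificity, which exposes indiscriminate calling. Skip predictions outside labeled genes, whose status is unknown.

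6. Do not record start sites as confirmed, because that takes evidence such as initiation-site profiling.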